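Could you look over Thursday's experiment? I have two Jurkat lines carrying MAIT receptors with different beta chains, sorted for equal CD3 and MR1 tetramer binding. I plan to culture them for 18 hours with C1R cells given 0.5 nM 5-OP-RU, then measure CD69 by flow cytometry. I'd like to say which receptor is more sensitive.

Move the harvest to 4 hours. With one dose and an overnight incubation, the better receptor can reach its CD69 ceiling while the poorer one closes the distance, hiding even a tenfold sensitivity gap. Stop your vehicle and anti-CD3 controls at that same time, and compare fluorescence intensity alongside percentage positive. Your single dose can rank the responses, but a fold difference requires a titration. Four hours is a starting point with modest support, so if the lines still tie, sample earlier or measure CD3ζ phosphorylation before calling them equivalent.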